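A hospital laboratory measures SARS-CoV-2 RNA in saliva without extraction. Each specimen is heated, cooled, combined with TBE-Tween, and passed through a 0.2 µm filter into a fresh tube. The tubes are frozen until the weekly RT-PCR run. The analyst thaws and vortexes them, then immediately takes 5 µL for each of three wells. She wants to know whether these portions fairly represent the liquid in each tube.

The filter is the deciding detail. A transferred portion contains RNA, dissolved substances, and whatever particles are suspended. In unfiltered saliva, mixing increases that last component, which probably inhibits amplification, so five minutes of settling can lower Ct. Here the sediment stayed on the filter. Mixing therefore only evens out concentration gradients left by freezing, and she should vortex and pipette as usual. Settling has given mixed results across laboratories, so if she ever omits filtration, she should check it by comparing mixed and settled spiked salivas.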